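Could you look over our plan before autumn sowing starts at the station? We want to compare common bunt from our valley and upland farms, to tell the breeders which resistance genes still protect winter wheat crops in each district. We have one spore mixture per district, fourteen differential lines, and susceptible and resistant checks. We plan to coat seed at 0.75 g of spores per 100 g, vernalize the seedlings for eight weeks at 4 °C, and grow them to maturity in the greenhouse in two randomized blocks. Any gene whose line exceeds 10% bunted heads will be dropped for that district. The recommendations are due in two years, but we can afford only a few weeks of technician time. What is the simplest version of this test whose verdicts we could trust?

Our verdicts have to hold for autumn-sown crops, so we should ask where this test could give a different answer from a farmer's field.

Failed infection would make every gene look useful, but the susceptible check will expose that. The spore dose is ample, and eight weeks at 4 °C should vernalize most winter lines. One mixture per district could dilute a rare virulence, which limits a pass to the population we sampled, but it suits a district recommendation. Two blocks can separate clear successes from failures, provided we have enough heads. With only 20, one head moves the score by 1/20, or five percentage points.

The greenhouse is harder to defend. Bunt resistance depends on whether the fungus reaches the growing point before the stem elongates, and its expression can vary with temperature and plant development. Heavily inoculated seedlings given steady cold and then forced indoors might exceed 10% even though their gene protects in the field. Our checks wouldn't necessarily reveal that, since a fully susceptible line and a strongly resistant one could both behave normally while intermediate lines shift. We would risk discarding useful genes with no sign that anything was wrong.

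Would going outdoors cost too much? Sowing is still ahead of us, winter supplies the vernalization, and we avoid transplanting and months of watering. Fourteen lines and two checks, with two mixtures and two blocks, make 16 × 2 × 2 = 64 short rows. Sowing and scoring those should fit our technician time. A warm autumn could give poor infection, but the deadline should allow two harvests.

So let's replace the greenhouse test with inoculated field rows at the station, sown late into soil at about 5–10 °C, and apply the 10% rule to at least 100 heads per row. We should accept a season only if the susceptible check exceeds roughly 50% bunted heads with each mixture, and repeat the sowing next autumn before finalizing the advice. I am fairly confident this will give clear verdicts for most genes, though lines near 10% may remain unresolved.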